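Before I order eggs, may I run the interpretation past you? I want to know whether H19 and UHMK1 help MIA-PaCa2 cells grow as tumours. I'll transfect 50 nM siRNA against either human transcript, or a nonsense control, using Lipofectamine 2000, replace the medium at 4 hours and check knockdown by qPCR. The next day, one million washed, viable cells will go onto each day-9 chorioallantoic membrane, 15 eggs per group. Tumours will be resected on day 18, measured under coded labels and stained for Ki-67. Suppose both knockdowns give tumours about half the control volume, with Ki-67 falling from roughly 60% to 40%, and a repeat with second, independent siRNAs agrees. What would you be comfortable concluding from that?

I'd be comfortable concluding that H19 and UHMK1 each support MIA-PaCa2 tumour growth on the membrane, probably in part by sustaining proliferation, assuming your qPCR confirms knockdown.

Could the siRNA be acting on the chick instead? Enough would have to leave the graft, enter chick cells and silence something important. But you change the medium and wash the cells, so what travels is a small amount, mostly inside human cells, facing an embryo weighing a gram or more. The control carries the same chemistry, and independent sequences against human transcripts would hardly all hit chick genes with the same result. I'd let that go.

The second siRNAs also make off-target effects in the tumour cells unlikely. Equal viable inocula and coded measurements make the halving credible, and the Ki-67 drop fits with fewer cells cycling. Knockdown will fade over nine days, so the volume difference may largely reflect an early setback and could understate what sustained silencing would do. I'd go ahead and order the eggs.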